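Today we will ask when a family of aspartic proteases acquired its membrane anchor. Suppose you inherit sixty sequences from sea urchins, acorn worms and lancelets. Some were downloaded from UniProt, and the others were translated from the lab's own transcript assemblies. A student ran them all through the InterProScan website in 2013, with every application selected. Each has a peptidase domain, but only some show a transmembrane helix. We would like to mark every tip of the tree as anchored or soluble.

Before marking any tip soluble, ask whether the helix predictor ever saw that sequence. Around 2013, the website could return domains but silently omit transmembrane predictions for exact UniProt matches. It probably served stored results, which reportedly excluded TMHMM for licensing reasons. Novel sequences were calculated afresh. Your tree could therefore show losses of anchors that merely reflect which proteins were in the database.

So label the negatives "undetermined", including any lab sequences that might match UniProt, and run TMHMM and SignalP directly on the originals. If you must use InterProScan, confirm that it includes those predictors and disable precalculated lookup. Failing that, make one conservative substitution in a working copy, away from termini, hydrophobic stretches and catalytic motifs. Renaming the sequence achieves nothing.

The evidence here is a practical observation, and versions differ. Test yours by submitting a known UniProt membrane protein both unchanged and altered. Helices appearing only in the altered copy reveal the problem.

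Finally, write "predicted soluble" only when the predictor ran on a complete sequence and found no anchor.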